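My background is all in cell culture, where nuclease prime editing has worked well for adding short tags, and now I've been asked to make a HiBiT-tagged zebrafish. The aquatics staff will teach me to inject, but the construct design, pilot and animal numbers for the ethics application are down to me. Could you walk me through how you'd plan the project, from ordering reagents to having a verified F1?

I would pilot two designs and raise the better one. Sequence your stock around the chosen terminus, then order nuclease editor protein, a pegRNA with a roughly 13 nucleotide homology arm and a springRNA, each end-protected and encoding the 33 base tag in frame. I favour the pegRNA because its arm promotes exact joining, though that advantage is less certain at this length. Skip abasic spacers, which help in cultured cells but seem not to raise exact yield in embryos. The tag is long for this method, so keep Cas9 with an oligo donor as your fallback.

Inject about 1 nl of ribonucleoprotein into 100 one-cell embryos per design. At three days, sequence 12 individually, ranking by exact insertions among all reads, and check lysate luminescence with LgBiT.

For ethics, request about 80 potential founders, 100 F1 and 30 wild-type mates, plus one contingency round. Assuming 60 are screened and 5% transmit, expect three founders.

Outcross at three months, screening 100 embryos each in pools by luminescence. Raise positive clutches, fin-clip, and sequence across the whole insertion and both junctions.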